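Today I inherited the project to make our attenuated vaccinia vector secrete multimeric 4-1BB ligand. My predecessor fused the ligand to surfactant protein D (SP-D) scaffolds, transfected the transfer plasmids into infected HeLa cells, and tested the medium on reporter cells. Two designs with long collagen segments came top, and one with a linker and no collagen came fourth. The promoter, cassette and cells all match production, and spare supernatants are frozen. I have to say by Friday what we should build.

Most people would repeat the screen and build the winner. But activity per volume is roughly concentration multiplied by activity per unit protein, and another transfection cannot tell me the concentration a recombinant will deliver. Collagen-containing SP-D fusions can express well from plasmids in infected cells and poorly from the genome, even with identical cassettes and cells. My top two could fail together, so I need a collagen-free virus too.

First, I will check that the screen covered several collagen lengths, including none, with and without a flexible linker between coiled coil and ligand. Every design should retain the N-terminal peptide and coiled coil, which support oligomerisation without collagen.

Next, I will shortlist the leader and the best active collagen-free design, currently number four, and build both now in parallel. I tentatively expect better expression from the latter.

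Once I have sequence-verified, titred stocks, I will infect production cells side by side at the same multiplicity and harvest them together. I will titrate the new supernatants beside the frozen ones, scoring each as the dilution factor that gives a fixed, unsaturated signal. Dividing the leader's score by the collagen-free score in each setting will show whether the order has flipped.

I will also run a reducing immunoblot of the medium against a shared epitope. A faint band would mean low yield, while a normal band with little activity would suggest faulty function or assembly. A non-reducing blot would show only those multimers held by disulfides.

Finally, I will pick whichever recombinant reproducibly gives more activity per volume, provided it replicates like the empty vector.

The evidence for this reversal is narrow, and its cause is unknown, so our fusion may escape it. Having both viruses is how I will find out. On Friday I will ask for two builds.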